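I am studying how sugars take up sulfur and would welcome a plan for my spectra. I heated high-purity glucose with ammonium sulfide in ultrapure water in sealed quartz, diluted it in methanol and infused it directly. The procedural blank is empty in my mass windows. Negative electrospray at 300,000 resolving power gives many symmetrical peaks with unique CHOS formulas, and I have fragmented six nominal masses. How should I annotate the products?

With crowded spectra like these, I first ask whether the sample could contain elements that the formula search omitted. In natural organic matter, ions with P, Cl or F can sit unresolved beneath a CHOS peak, and one must look for their losses before filtering. Your mixture, however, was made from glucose, ammonium sulfide and water, and the blank is clean. CHNOS covers everything available to the reaction, so ordinary subformula annotation is appropriate.

Recalibrate each tandem spectrum on the losses of H₂O (18.0106) and CO₂ (43.9898). Assign the products with C, H, N, O and S, and link a product to a precursor only when none of its atom counts exceeds the precursor's. Then tabulate sulfur-bearing losses, such as H₂S and SO₂, comparing precursors of similar intensity because stronger ions tend to yield more matches.

Several precursors share each window, so mark any product that fits more than one as ambiguous. Report your results as molecular formulas with tentative functional groups, since each formula may still represent several isomers.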